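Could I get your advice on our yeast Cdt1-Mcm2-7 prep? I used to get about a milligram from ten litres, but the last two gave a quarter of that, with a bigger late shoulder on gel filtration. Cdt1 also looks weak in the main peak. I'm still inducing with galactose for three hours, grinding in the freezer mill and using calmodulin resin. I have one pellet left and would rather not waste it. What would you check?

My best bet is that the complex is falling apart, since weak Cdt1 and a late shoulder suggest subcomplexes and free subunits. Before committing the pellet, run saved peak and shoulder fractions on SDS-PAGE beside a good prep, blotting for Cdt1 and the tag if possible.

1. Intact subunits in the shoulder point to dissociation. Remake the buffers, using about 100 mM potassium acetate, 5 mM magnesium acetate and 10% glycerol at pH 7.6. Avoid high-salt washes, and add 1 to 3 mM ATP to stabilise the ring.
2. Smaller bands indicate proteolysis. Use fresh protease inhibitors, keep the powder frozen throughout milling, and finish in one day.
3. Weak Cdt1 or Mcm signals in the lysate suggest poor expression. Chip a little off the frozen pellet and compare it with an old sample. If it is low, restreak from the original stock and test induction with fresh 2% galactose.
4. Tagged protein in the flow-through means poor capture, though that alone wouldn't explain the shoulder. Use fresh resin and 2 mM calcium chloride, without chelators until elution.

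If expression looks normal, process a quarter of the powder with fresh buffers and resin, keeping the rest at minus 80 °C and sampling every step. Should only Cdt1 remain low, add separately purified Cdt1 before gel filtration and check the result in an MCM loading assay.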